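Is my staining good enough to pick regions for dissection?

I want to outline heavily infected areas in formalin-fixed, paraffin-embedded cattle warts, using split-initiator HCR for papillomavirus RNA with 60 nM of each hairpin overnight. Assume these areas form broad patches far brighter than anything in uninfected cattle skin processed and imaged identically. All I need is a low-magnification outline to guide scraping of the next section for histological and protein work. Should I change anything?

The usual recipe is the one you describe, and its weakness is that a night at 60 nM can scatter nonspecific spots over paraffin sections. That matters when you count spots per cell, or when a handful of them decides whether a cell is called positive. For such work, you would compare 6 and 60 nM on adjacent positive sections, with and without probes, and take the lower concentration if it kept the real spots with little background.

Your call rests on broad patches that far outshine everything in the uninfected skin. That control goes through the same probes, hairpins and imaging, so it already includes the background the procedure produces, along with the skin's own fluorescence. A sprinkling of false spots at that level cannot create or hide one of your patches. Optimizing the hairpins would use up sections and leave you scraping the same places.

Keep an uninfected section in each batch and view it at the same settings. Stay with 60 nM overnight and draw your outlines around the bright regions.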